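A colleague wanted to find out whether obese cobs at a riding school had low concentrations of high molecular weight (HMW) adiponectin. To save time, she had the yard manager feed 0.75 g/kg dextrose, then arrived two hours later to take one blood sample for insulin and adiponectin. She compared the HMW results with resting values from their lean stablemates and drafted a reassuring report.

The reassurance is premature, because only the cobs had eaten glucose. Expect that meal to push HMW adiponectin up by something like 20–50%, which can conceal a low resting concentration. Total adiponectin barely responds, but its stability does not extend to this fraction. She should return on another morning and sample both groups before feeding, after a minimum of three hours off hay and concentrates. Any glucose test can follow, with a second draw for insulin. The existing values cannot be rescued by scaling them down, since the increase differs between animals.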